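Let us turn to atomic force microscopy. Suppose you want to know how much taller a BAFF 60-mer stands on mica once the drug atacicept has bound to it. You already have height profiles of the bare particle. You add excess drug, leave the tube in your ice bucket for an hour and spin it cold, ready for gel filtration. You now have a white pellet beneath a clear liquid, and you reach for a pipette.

Which part do you take? Habit says the liquid, but that is mostly unbound drug. Nearly all your complex is in the pellet, and although it looks hopelessly crosslinked, this precipitate forms in the cold and dissolves on warming. Try a little first and watch it clear. Then redissolve the pellet in buffer at room temperature, run the gel filtration at room temperature, and collect the early peak. Keep those fractions off ice, or the coated particles will drop out again before they ever reach your mica.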